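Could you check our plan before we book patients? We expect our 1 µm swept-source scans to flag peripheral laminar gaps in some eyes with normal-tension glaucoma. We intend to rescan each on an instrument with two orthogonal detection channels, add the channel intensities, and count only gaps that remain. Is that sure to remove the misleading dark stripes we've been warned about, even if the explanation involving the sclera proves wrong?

Yes. Those stripes appear when polarization-dependent detection misses returning light, and polarization-independent imaging removes them whether or not scleral collagen, the likely source, is responsible. Averaging and checking adjacent slices cannot exclude them.

Balance the two reference powers. First locate each gap in |E1 + E2|², formed from the complex channel signals, so that a mismatched slice can't fool you. Then examine that position in |E1|² + |E2|², on B-scans and en face. Discard gaps that fill in, list untested ones as suspected, and count persistent gaps without vessel shadows as probable disinsertions.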